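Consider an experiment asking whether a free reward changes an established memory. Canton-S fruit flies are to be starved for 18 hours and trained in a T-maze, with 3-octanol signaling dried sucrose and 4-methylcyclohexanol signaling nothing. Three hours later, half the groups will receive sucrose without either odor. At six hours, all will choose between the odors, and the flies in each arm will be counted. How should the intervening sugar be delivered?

Deliver it in an odor-free agar vial of the kind used for housing. In hungry, sucrose-trained Canton-S flies, sucrose given there reduces and sometimes abolishes learned approach. Given in the maze's training tubes, it leaves approach intact, so reusing those tubes would miss the effect. Which property of the vial matters remains unsettled.

Work at 23°C and 60% humidity. Line 25 ml vials containing 3 ml of 1% agar with filter paper bearing dried sucrose, using plain paper for controls. Add no scent, since a novel odor prevents the loss. At three hours, tip both sets of flies in for five minutes, then return them to sugar-free agar until testing.

Score each group as (flies choosing the rewarded odor − flies choosing the other) / total flies. One replicate is the mean of two groups trained with opposite odors rewarded, and each condition should have about ten. A learned neural response is still detectable an hour after the sugar, so report a lower score as reduced memory expression rather than erasure.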